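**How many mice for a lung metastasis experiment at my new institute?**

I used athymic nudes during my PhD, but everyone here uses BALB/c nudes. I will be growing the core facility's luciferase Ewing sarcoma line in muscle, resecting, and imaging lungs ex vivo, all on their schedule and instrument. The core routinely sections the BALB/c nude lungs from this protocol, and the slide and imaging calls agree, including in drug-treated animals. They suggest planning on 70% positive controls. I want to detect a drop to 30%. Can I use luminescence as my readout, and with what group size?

Yes, and you need about 24 evaluable mice per group.

The time to worry is when someone carries an imaging rate from one strain into another where it has never been checked. Deposits can be much smaller in the new host, so lungs stay dark even though a similar share of mice have metastases. That can happen with Ewing sarcoma in BALB/c nudes, and it makes histology the necessary endpoint. Results are mixed across labs and lines, though, so the deciding test is whether images match sections in your own system.

Your core has done that test. Their planning figure comes from the strain, cells, schedule and instrument you will use, and their slides support it. Nothing is being borrowed from your PhD mice, so follow the ordinary procedure.

First, calculate the group size for 80% power and a two-sided 5% test:

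n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Here the control rate a is 0.7, the treated rate b is 0.3, and their average m is 0.5. The answer is 23.3, which rounds up to 24.

Second, allow for animals that will not reach the endpoint. If the core expects to lose a tenth, divide by 0.9 and enroll 27 per group.

Third, assign treatment at random, and remove each primary when it reaches the volume in the core's protocol.

Fourth, harvest at their standard time and copy their luciferin handling, camera settings and positivity cutoff, since those are the conditions under which the readout is known to work. Code the samples so that the scorer cannot tell the groups apart.

Finally, compare the proportions of positive mice using the test you specified beforehand, and give a confidence interval for the difference. You do not need a separate pilot or a different primary endpoint.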